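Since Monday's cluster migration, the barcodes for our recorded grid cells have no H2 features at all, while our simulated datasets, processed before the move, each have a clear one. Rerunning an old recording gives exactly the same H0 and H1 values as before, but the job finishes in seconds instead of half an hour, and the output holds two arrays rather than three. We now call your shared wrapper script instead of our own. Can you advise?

H2 is almost certainly no longer being computed. Two arrays means H0 and H1 only, whereas a search that found no H2 features would return an empty third array. The unchanged H0 and H1 values and the much shorter run fit this too, so your recordings may well still contain a torus.

Most likely the wrapper sets the maximum homology dimension to 1 or leaves it unset, and ripser.py defaults to 1. I can't see the script from here, so find its Ripser call and make sure it receives maxdim=2 (or --dim 2 for command-line Ripser). If you already pass that, print the value just before the call, as the wrapper may be dropping or overriding it. If you can't edit it, use your old script meanwhile.

Then rerun the same old recording. You should get three arrays, the original H2 bars and a run time nearer half an hour. If the job is now killed, request more memory and time, since H2 needs much more of both and the new cluster's defaults may differ.

Reprocess everything run since Monday, along with one simulation to confirm that the older results remain comparable. It is also worth checking that the coefficient field and distance threshold match your old settings, and making the pipeline stop with an error whenever it receives fewer than three arrays.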